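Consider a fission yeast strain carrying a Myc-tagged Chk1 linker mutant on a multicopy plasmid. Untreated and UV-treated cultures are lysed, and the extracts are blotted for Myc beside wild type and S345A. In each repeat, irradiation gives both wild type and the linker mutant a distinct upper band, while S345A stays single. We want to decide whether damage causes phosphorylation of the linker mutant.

Start with how the bands arise. Let T be the amount of Chk1 in a lane and f the fraction slowed by phosphorylation. The upper band contains f × T, and it is visible only when that product exceeds a detection limit L, set partly by the neighboring main band.

An absent band therefore implies only that f is below L/T. Multicopy expression lowers f, and a mutation may lower it further without making it zero. Wild type has its own f, so its shift cannot validate a mutant's blank lane. Such a lane would require immunoprecipitation from about 10 mg of extract, followed by phospho-S345 and tag blots.

Here, however, the mutant's upper band is distinct, so f × T already exceeds L. There is no missing signal to explain. Read the blot in the ordinary way: the band appears with damage, recurs in repeats and parallels a wild-type shift that requires serine 345. Score the linker mutant positive, with no enrichment. Whether it supports the checkpoint is a separate question for a functional test.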